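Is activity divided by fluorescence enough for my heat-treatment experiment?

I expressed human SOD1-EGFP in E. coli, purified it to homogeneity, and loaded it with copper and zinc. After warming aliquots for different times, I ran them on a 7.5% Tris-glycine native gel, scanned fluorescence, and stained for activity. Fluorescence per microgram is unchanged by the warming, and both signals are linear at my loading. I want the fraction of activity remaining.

Most people would divide clearing by fluorescence and compare with the unheated aliquot, and that is right here. The ratio becomes misleading in mouse cell lysates, where endogenous SOD1 runs close to SOD1-EGFP and adds activity without adding fluorescence. Those samples call for a tdTomato fusion. Your protein is purified, so no host enzyme is present to contribute.

Keep your construct. Align the images, subtract background, and calculate the ratio for the same fusion species in every lane. Dividing each ratio by the unheated value on that gel gives the fraction remaining.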